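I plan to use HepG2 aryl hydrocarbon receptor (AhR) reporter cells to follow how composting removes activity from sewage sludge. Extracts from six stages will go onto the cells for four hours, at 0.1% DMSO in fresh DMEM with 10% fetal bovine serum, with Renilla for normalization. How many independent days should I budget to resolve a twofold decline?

That depends on your vehicle wells, which contain a rich mixture that you are counting as no treatment. When the bathing fluid carries a stimulus of its own, controls read high and additions look feeble. Immunologists meet this when a proprietary medium makes spleen cells from immunized mice secrete cytokine without any test peptide, possibly through cross-reaction with an ingredient.

Your medium activates AhR, so extracts could sink into the background and the compost would seem clean too early. Even stored dark, DMEM can give 200–300 times the signal of phosphate-buffered saline (PBS). Bovine serum removes anywhere from a third to nearly all of that, unpredictably, and extra days won't undo the compression.

Rinse the cells and expose them for four hours in warm calcium- and magnesium-free PBS, checking attachment before lysis. Pilot this in triplicate on several days, and calculate your replication from that variance. Budget also for repeating the decisive stages in pure adult human serum, another low-background fluid, because rankings can reverse between the two.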